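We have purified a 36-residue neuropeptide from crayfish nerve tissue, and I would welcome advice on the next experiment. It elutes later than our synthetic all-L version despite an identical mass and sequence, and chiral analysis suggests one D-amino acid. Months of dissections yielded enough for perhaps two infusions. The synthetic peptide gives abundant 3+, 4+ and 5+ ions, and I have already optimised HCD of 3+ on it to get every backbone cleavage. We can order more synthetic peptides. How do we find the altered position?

What stands out is that you optimised on the all-L peptide alone. That establishes coverage, but it cannot show whether 3+ responds to a D-residue. A lower charge may fragment thoroughly and carry no site information, even though its less mobile protons sound advantageous. A higher charge can succeed where it fails, but that is known from only one lipidated peptide, without an explanation. Your sequence needs its own test.

Keep the natural material frozen and order an epimer with one D-residue near the middle, say at position 18. Compare it with the all-L version at 3+, 4+ and 5+ as follows.

Begin with a normalised collision energy of 20%, acquiring some twenty spectra per peptide under matched conditions. Annotate b and y ions at 10 ppm tolerance, treating each fragment charge separately, and scale every intensity to the total of matched fragments. For each doubly charged y ion, find ΔI, the epimer's mean scaled intensity less the reference's, and assess it by t-test. These ions are likelier to help than b ions or triply charged y ions. Independent all-L runs must give ΔI close to zero.

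Plot ΔI by position. Since y(n) reflects cleavage after residue 36 − n, your control should show its strongest significant gain near y18 or y17. Choose the precursor that shows this best, then explore 15–30% energy for maximum contrast, even if signal drops. Differences tend to vanish around 40%. If no charge works, save your sample for another technique.

Otherwise, measure the crayfish peptide and a fresh reference with those settings. The strongest significant gain suggests residue 36 − n or the one before it. State a window of roughly three residues and verify it synthetically.

Natural D-residues often lie near a terminus, where this comparison may show nothing, and all-L contamination also weakens it. A featureless plot would therefore not overturn your chiral analysis.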